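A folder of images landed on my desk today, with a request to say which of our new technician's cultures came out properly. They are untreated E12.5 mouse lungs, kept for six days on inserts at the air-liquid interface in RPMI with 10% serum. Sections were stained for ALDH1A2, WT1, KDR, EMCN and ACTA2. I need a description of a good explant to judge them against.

I mustn't make a mesothelial outline a requirement, even on the air side. WT1 and ALDH1A2 can both go astray in well-handled cultures this old, as can KDR, so I could blame the technician unfairly. I'll lean on EMCN and ACTA2, adding TAGLN or POSTN if needed, since these generally keep their patterns.

The evidence is slim, so I'll check each marker in trusted day-six controls, with uncultured E14.5 lung stained alongside. Unless those explants show a reproducible outline, I'll enter "mesothelium not assessable" and fail nothing for lacking one.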